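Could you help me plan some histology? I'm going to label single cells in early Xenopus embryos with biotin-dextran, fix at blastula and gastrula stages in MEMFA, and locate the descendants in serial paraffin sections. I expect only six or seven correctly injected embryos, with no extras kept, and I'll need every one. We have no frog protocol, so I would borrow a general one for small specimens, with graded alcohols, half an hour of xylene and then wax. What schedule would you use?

I would leave these embryos in xylene overnight. General protocols keep that step short to guard against brittleness, but half an hour may not be enough for yolk-rich early Xenopus material, which you can expect to cut better after long clearing. The basis for this is hands-on experience rather than measurement. Biotin-dextran is still detectable afterwards, and the sections are good enough to map lineages.

Here is the plan.

1. Fix in MEMFA for an hour or more, then hold the embryos in 70% ethanol for 24 hours.
2. In the afternoon, give them an hour in absolute ethanol followed by an hour in absolute isopropanol.
3. Move them to pure xylene and leave them for 12–16 hours at room temperature.
4. Next morning, infiltrate with 65°C paraffin for an hour and embed.
5. Section at 8–10 μm, dewax, and reveal the tracer with streptavidin–alkaline phosphatase and BM purple.

With embryos to spare, I'd have you compare short and long clearing first. As you need them all, put the entire set through the full schedule above.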